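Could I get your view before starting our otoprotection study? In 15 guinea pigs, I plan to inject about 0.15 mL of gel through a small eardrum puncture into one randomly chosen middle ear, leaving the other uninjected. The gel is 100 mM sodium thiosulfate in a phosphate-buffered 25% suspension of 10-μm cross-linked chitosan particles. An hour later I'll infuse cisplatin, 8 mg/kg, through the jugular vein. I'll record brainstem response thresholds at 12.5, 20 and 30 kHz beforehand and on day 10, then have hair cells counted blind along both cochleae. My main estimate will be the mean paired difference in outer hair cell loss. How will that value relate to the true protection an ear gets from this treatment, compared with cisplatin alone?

It should be a fair estimate of the true protection, give or take the sampling error from 15 animals. Both ears see the same cisplatin exposure, the side is randomised, and the counts are blind.

I did wonder whether the chitosan might protect by itself, perhaps by binding some cisplatin. But you're asking what the whole treatment does compared with cisplatin alone, so any vehicle effect belongs in the answer, and an uninjected ear is the right comparator. You would only need a blank gel to say how much of the benefit comes from thiosulfate specifically.

For the pairing to work, the other ear must stay effectively untreated. The gel holds 15 μmol of thiosulfate, roughly 5 to 8 mg/kg as the sodium salt, released gradually and cleared quickly. Systemic protection takes hundreds of mg/kg, so I'd expect little crossover. Residual gel could raise the brainstem thresholds by impeding sound conduction, but that won't alter the cell counts.

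I'd report untreated minus treated outer hair cell loss, with its paired confidence interval, as the protection this formulation gives.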